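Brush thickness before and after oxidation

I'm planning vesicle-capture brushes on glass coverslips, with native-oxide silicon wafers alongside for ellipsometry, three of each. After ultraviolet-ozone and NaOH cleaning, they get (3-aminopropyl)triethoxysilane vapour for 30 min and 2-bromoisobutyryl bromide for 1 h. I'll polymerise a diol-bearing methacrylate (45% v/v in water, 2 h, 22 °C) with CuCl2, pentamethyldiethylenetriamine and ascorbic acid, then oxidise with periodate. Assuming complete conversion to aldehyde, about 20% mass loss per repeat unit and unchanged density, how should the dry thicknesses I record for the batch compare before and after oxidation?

Your thicknesses will come from silicon, while vesicle capture will happen on glass, so it is worth considering whether the brushes grow differently on the two. Both present a hydroxylated silica surface after cleaning, and both receive the same initiator chemistry and polymerisation solution, so growth should be similar. A modest difference in grafting density or chain length could shift the absolute thickness, but you are comparing each wafer with itself. Its starting thickness cancels in that ratio, and the fractional mass loss per repeat unit is the same on either support.

Dry thickness equals polymer mass per unit area divided by density. Periodate cleaves the side-chain diol, releasing formaldehyde and leaving a tethered aldehyde, without cutting the backbone. With the number of chains and the density unchanged, losing 20% of the mass removes 20% of the thickness.

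You should therefore record about 0.80 times the original dry brush thickness, excluding the oxide and initiator layers. For example, a 50 nm brush would become about 40 nm, and the coverslip brushes should thin in the same proportion.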